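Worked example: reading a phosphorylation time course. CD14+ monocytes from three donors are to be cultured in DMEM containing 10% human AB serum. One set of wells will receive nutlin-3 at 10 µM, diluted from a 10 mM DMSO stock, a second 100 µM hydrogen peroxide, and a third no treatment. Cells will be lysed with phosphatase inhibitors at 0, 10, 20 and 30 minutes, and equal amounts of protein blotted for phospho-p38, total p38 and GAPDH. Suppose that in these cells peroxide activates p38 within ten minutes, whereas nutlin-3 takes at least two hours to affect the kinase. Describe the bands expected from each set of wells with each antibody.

The obvious expectation is that only peroxide will increase p38 phosphorylation, because the final sample is taken at least ninety minutes before nutlin-3 affects the kinase.

The nutlin-3 wells also receive DMSO, which the untreated wells lack, and solvent stress could produce a signal mistaken for a drug effect. However, diluting 10 mM to 10 µM leaves only 0.1% DMSO, or about 14 mM. Appreciable solvent stress generally requires concentrations around a percent or more, so this routine amount is unlikely to activate p38 visibly within half an hour.

The expected pattern therefore holds. With the phospho-p38 antibody, peroxide-treated cells will show a faint basal band near 38 kDa at time zero and a much stronger one at 10 minutes, probably remaining elevated at 20 and 30 minutes, although it may begin to fade. Nutlin-3 and untreated cells will show only the basal band throughout. Total p38 and GAPDH, the latter near 36 kDa, will each be even across all lanes. Donors may differ in intensity, but each should show an increase with peroxide alone.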